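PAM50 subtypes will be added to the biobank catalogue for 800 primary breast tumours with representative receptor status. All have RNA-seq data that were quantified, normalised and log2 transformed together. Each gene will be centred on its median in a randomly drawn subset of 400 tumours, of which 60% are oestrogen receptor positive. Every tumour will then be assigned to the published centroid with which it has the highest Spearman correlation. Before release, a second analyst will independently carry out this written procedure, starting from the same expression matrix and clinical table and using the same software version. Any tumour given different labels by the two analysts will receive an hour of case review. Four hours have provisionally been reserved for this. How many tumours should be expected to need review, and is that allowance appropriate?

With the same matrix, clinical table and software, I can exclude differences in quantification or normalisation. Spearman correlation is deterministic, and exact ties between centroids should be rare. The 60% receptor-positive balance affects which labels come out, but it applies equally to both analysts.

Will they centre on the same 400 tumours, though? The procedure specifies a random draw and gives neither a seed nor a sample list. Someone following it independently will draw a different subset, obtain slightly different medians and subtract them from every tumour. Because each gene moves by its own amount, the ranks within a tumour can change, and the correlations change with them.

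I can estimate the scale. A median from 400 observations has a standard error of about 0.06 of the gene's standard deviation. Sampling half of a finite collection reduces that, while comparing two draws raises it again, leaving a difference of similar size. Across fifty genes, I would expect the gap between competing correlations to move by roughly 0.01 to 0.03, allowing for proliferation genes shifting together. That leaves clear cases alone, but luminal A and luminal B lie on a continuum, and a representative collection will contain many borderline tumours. I cannot turn that into a count without knowing their margins, so I rely here on how the classifier has been found to behave experimentally. Even with references of 400, about one call in twenty changes between draws. I would therefore expect around 40 tumours to need review, perhaps 30 to 50, which is about ten times the allowance. That rule of thumb has a narrow base, and repeating the classification with ten seeds would quickly show the pairwise disagreement in this collection.

Rather than spend a working week reviewing sampling noise, I would add a second centring step. Each analyst would use the preliminary labels for all 800 tumours to find every gene's mean within each subtype, then average those means equally, leaving out normal-like if there are very few. They would subtract that reference from the original log2 values and assign the subtypes again. Because it draws on the whole cohort, the new reference depends much less on the starting subset.

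Disagreement usually falls to about 1% with this method, so I would book eight hours. The labels would be more reproducible, although tumours near a boundary would remain biologically ambiguous.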